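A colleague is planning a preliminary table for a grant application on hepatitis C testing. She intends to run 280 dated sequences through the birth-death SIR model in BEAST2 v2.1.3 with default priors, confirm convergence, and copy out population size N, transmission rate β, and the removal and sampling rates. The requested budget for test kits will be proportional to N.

**Review:** The budget rests on a vulnerable number. Even when converged, this analysis makes N about fivefold too high on idealized simulated epidemics, and β typically tenfold too low. These aren't correction factors. Results are mixed across labs, so she should check her setup using simulated alignments with known answers.

The removal and sampling rows can stay. For the others, she should run approximate Bayesian computation, simulating trees under candidate parameters and favoring those that a tree-shape kernel scores closest to her time-scaled tree. I recommend tabulating those estimates with intervals and budgeting from them.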